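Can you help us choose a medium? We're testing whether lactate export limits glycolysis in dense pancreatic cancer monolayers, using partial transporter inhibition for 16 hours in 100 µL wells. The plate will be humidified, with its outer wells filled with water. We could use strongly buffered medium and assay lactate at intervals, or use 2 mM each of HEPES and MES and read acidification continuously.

Evaporation would be most people's worry, but your plate arrangement handles it. More important is that one readout requires the cells to alter their own surroundings. When a process is inhibited by the very change used to follow it, the signal partly reports that feedback.

Intracellular pH in pancreatic lines falls about 0.6 units per unit of medium pH, and dropping from 7.2 to 7.1 inside costs around 20% of flux. Dense, lightly buffered wells could therefore slow themselves, and you might read a flattening curve as export limitation. The inhibitor's real effect could be small, since accumulating lactate can restore efflux. That recovery isn't found in all lines, so test it in yours.

Take the strong buffer. Match starting pH, volume and density, record medium pH, and compare lactate slopes after any initial lag. Because the drug may acidify cells even then, check every dose with calibrated cSNARF1 and prefer those that leave intracellular pH alone. Obtain permeability from the initial pH rise after removing a 30 mM lactate load, with drug present, accounting for cell buffering and driving force. Export limitation is supported if sustained flux and permeability fall in proportion while intracellular pH stays put.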